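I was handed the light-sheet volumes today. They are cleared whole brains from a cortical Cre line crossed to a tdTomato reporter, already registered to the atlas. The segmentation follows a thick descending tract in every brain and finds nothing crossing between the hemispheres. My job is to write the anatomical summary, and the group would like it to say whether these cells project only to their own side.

Imaging the whole brain only helps with axons bright enough to detect. That thick tract shows that I can see bundled fibers, while solitary ones could be invisible in every animal alike. Both cortices are also red, so incoming branches would pass for local ones.

I need brighter labeling from one side. I'll start with 200 nL of AAV2-CAG-Flex-ArchT-GFP in one hemisphere and allow three to four weeks. I'll cover several source areas across animals and include large injections, because a blank after a small one means little. Green somata must be tdTomato-positive and restricted to the intended layer and hemisphere.

Then I'll go plane by plane through the callosum and the opposite cortex, beginning at the mirror position. Branches can show up there even when I can't find the crossing.

The evidence for such misses comes from one line, so ours may really stay ipsilateral. For now I'll write, "No callosal axons were detected with the reporter, which does not exclude a contralateral projection." If the virus also shows none, I'll list the areas and injection sizes tested.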